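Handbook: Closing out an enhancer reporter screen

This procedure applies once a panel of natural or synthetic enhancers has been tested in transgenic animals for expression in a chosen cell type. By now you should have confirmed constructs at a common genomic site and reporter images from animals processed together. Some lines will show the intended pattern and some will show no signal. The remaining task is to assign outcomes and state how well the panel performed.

1. Co-stain every reporter-negative line for a cell marker independent of the transgene. The target cells may be absent or altered, which construct checks, a common site and positive lines cannot reveal. Skip this only if the assay already establishes their presence and identity.

2. Examine around ten age-matched specimens per line beside a positive line, so that you know what normal looks like.

3. Locate the population anatomically and image all of it in both channels, because markers often label other cells too.

4. Call reporter in marked target cells active, and a normal marker without reporter inactive at that stage. Call loss of both inconclusive, since the enhancer may have had no cells to act in.

5. Investigate double negatives. Restain if the marker failed everywhere. Otherwise, check another marker, nuclei, tissue morphology and an independent line, because marker loss establishes neither death nor cause.

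6. Publish each category with specimen counts and the signals observed. Use active lines over all tested lines as the success rate, since discarding unresolved lines flatters the panel.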